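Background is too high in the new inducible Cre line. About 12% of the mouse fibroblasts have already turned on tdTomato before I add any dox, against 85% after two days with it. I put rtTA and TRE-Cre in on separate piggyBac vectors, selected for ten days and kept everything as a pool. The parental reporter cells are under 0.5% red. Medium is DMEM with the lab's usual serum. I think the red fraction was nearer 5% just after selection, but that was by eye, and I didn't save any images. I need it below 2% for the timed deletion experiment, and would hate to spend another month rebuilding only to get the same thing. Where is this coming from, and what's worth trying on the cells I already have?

The likeliest source is leaky TRE-Cre in a subset of cells with many piggyBac copies or insertions near enhancers. Recombination is permanent, so even rare leak accumulates, which would fit a rise from 5%, though that estimate is soft. Tetracycline in the serum is the other main suspect, followed by dox-independent activity from high rtTA levels.

Sort tdTomato-negative cells now and split them between your usual serum and tetracycline-tested serum. Measure by flow at days 0, 3, 7 and 14, allowing for an early rise from cells that had already recombined. If only the usual serum keeps producing red cells, switching solves it. If both do, the leak is intrinsic.

At the same sort, put single negative cells into two or three 96-well plates in the tested serum. In about three weeks, screen 20 to 30 clones with and without dox, keeping those that stay below 1% and induce well. Freeze them early. If the pool drifts slowly, sorting just before each experiment may suffice. Either way, check your target allele by PCR, because it may recombine at a different rate from the reporter.

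Rebuild only if no clone is tight. Use much less TRE-Cre transposon and switch to TRE-driven CreERT2, so that deletion needs both dox and 4-hydroxytamoxifen.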